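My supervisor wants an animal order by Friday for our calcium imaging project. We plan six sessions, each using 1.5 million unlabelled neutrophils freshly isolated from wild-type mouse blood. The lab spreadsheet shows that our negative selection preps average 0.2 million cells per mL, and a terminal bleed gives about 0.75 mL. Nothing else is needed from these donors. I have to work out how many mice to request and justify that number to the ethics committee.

Donors per session equal cells needed divided by the product of yield and bleed volume. That gives 1.5 ÷ (0.2 × 0.75) = 10, or sixty mice overall. But I would be treating our yield as fixed, when it may reflect an avoidable loss. Platelets often coat mouse neutrophils, and coated cells probably end up in the kit's waste. Spinning more gently will not detach them, whereas clearing platelets from the donor should keep the aggregates from forming.

If that doubled our yield, I would need only thirty mice. The benefit is too uncertain to budget on, so I will request a pilot first.

Provided our blood shows frequent CD41-positive neutrophils, I will give anti-GPIbα or an isotype control intravenously at around 2 µg/g the day before bleeding, and handle the mice with care. I will require a platelet reduction above 90%, then count neutrophils entering and leaving the kit. If a larger share comes through, with comparable purity, viability, CD62L, CD11b and attachment to our coverslips, I will put the measured yield into the formula and round up for each session.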